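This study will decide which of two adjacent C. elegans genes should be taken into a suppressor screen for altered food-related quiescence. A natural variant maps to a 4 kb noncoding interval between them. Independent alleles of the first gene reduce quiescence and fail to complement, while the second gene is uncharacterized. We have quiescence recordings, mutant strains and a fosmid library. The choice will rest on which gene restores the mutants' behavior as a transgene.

**Primary test.** We will co-inject overlapping fosmids containing both genes and extending roughly 25–40 kb on each side of the first. A clone chosen merely to cover a gene and the interval could falsely exclude that gene, because mapping cannot detect essential elements shared by the parental strains.

**Comparisons.** Each fosmid will be injected at about 10 ng/µL with a fluorescent marker. Parallel groups will receive single fosmids, a compact construct or the marker alone. At least three independent lines per mixture will each be assayed at least three times, and quiescence will be compared with that of marker-only lines.

**Decision rule.** If the full span rescues, we will disrupt each gene within it separately and advance the one whose disruption abolishes rescue. We will then trim each end. If nothing rescues, we will widen the span or use complex genomic carrier DNA before excluding either candidate.

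**Limits.** The flank sizes derive from one locus and are not established minima. A requirement for long DNA could reflect either distant enhancers or protection from silencing.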